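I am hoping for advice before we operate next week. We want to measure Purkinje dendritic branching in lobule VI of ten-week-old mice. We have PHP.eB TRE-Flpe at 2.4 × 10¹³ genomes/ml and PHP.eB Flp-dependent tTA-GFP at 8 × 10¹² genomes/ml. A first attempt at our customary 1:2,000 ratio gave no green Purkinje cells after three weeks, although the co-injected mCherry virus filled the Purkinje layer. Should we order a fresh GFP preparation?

Try about seventy times more driver before replacing anything. The mCherry shows that delivery worked, but green requires enough leaky Flpe to trigger tTA feedback. Your ratio suits hippocampus, and Purkinje cells typically need around 1:30.

Make three tubes, each containing 3 µl of undiluted GFP amplifier and 1 µl of twofold-diluted mCherry virus. Add 1 µl of driver prediluted 10-, 30- or 100-fold. Your driver is three times as concentrated as your amplifier, so the middle tube gives (2.4 × 10¹³ × 1 ÷ 30) ÷ (8 × 10¹² × 3) = 1:30. The others give 1:10 and 1:100.

Put roughly 250 nl into lobule VI, with replicates for each tube. At three weeks, tally unstained green Purkinje cells among the red ones, and favour the tube giving distinct trees beside the injection centre.

Something like one in ten should be labelled at 1:30, along with some granular layer interneurons. Support for that estimate is slim, so trust your own counts. If trees overlap, reduce only the driver, because watering down the whole mixture can abruptly extinguish labelling.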